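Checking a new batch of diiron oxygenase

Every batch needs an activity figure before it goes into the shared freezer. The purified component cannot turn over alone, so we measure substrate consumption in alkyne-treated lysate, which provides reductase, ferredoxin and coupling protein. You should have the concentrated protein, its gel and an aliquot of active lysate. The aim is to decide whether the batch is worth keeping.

1. Fix lysate protein at about 3.3 mg/mL, because it sets the supply of partners.
2. Calculate a starting oxygenase mass of 0.1 × lysate protein mass. Resist adding extra for a stronger signal. Just 2.5 times this dose can hide real activity, probably because spare oxygenase ties up the partners.
3. Run one quarter, one half, one and two times that mass. The ratio is only a rough guide from one enzyme, so each batch needs titrating.
4. Include inhibited lysate, mock-treated lysate and buffer alone, which show background, lysate health and leaks. Also add the top dose to mock-treated lysate to expose inhibition.
5. Record (rate with oxygenase − inhibited rate) / mg added. Use only the proportional range, since higher doses understate activity.
6. Before rejecting a batch, reduce the dose or supply equimolar ferredoxin and coupling protein to relieve any shortage. Retain the lysate, as a substitute reductase may not support turnover.
7. If activity is still absent, check for the γ subunit and two irons per αβγ unit, since the protein may be incomplete.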